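An intervention aimed at one function often removes a second, making the first seem more important than it is. In leaves, silencing the co-receptor BAK1 weakens signalling by the overexpressed immune receptor SOBIR1. It also lowers the amount of SOBIR1, possibly by destabilising it, so the weak response cannot be assigned wholly to failed signalling.

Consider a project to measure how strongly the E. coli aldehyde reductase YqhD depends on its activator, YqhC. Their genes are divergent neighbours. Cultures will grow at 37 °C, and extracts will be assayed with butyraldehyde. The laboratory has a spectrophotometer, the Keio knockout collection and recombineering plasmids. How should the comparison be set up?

Here too, removing a controller risks depleting the thing controlled, which would pass for lost regulation. YqhC corresponds to BAK1 and YqhD to SOBIR1. The route differs, however: the Keio ΔyqhC strain, JW5849, is missing the start of yqhD itself. It would suggest total dependence whatever the truth, and the remedy must be applied to the DNA.

Use the construction primers to establish what the library deletion removes. Then design a replacement confined to the yqhC coding sequence, preserving the yqhD promoter, and sequence both junctions. Compare it with the parent and a yqhD knockout. Finally, supply yqhC alone on a plasmid, which should reverse any loss of activity in the new strain.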